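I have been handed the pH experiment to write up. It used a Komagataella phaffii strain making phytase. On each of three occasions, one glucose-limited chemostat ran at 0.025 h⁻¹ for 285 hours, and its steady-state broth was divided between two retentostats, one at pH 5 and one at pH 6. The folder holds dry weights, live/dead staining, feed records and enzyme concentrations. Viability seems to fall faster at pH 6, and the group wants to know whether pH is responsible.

Before crediting pH, I need to know whether the cells entered retention with different histories. Extra days in a slow chemostat can leave this yeast with poorer survival and higher maintenance near zero growth, however steady it looked at the switch. That would matter if the pH 6 cultures had waited longer for their vessels.

Here each pair came out of one chemostat at one time, after 0.025 × 285, or about 7.1, volume changes. Nothing was held over, and duration cannot explain a gap within a pair. I can do the usual paired analysis.

I will plot viability against time since the switch and estimate a death rate for every vessel. Dead cells stay behind the filter, so that rate is the rise in dead biomass per hour divided by viable biomass, provided lysis is small. Then I will subtract the pH 5 value from the pH 6 value within each pair and report the mean difference with its uncertainty. If the gap holds up and the routine feed and filter checks pass, I will attribute it to pH.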